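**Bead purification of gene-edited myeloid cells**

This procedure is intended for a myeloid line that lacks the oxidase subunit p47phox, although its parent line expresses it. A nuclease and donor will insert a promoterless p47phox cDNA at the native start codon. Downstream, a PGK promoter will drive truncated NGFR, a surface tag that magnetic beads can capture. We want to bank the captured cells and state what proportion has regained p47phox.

The usual practice is to quote tag purity as the repair rate, but this tag can be expressed without the cDNA. In patient T cells edited at SH2D1A, separately driven EFS-GFP marks about half the cells while the intended protein, SAP, stays absent. Should our cassette do likewise, the beads would purify unrepaired cells.

1. Treat deficient cells with donor, with and without nuclease, to expose signal from unintegrated DNA.
2. After about five days, stain NGFR and p47phox for flow cytometry. Include parental and unedited cells to define normal and absent protein.
3. Bank only if the fractions agree, require nuclease and show normal p47phox per cell. If NGFR is similar without nuclease, retest later.
4. If tagged cells lack protein, sort them and measure correct junctions by digital PCR. Rare junctions call for better targeting. With common ones, try a P2A-linked tag without PGK, so both proteins share a transcript, and restain.

A trainee asks, "Do we actually know why the protein goes missing?"

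The cause is unproven, though the reporter's promoter might suppress the native one. Staining detects the failure either way, so stain before banking.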